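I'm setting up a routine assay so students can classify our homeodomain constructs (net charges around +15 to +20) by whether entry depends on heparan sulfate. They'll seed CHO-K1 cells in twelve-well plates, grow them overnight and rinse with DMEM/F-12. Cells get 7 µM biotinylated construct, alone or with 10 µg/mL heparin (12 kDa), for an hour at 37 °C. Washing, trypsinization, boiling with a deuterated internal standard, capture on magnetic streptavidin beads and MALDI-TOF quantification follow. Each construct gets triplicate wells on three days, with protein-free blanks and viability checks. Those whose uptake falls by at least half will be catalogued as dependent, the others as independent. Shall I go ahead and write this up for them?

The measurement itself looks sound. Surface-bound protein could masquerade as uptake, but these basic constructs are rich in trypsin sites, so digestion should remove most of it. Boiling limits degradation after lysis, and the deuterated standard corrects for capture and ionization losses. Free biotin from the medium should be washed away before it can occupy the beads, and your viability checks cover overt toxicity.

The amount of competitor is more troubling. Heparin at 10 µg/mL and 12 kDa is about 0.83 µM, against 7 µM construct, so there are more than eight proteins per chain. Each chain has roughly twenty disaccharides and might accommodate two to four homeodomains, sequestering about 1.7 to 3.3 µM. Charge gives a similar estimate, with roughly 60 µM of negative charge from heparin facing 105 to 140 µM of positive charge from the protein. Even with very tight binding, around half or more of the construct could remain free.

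Is weak inhibition the worst that could follow? That depends on what a long polyanion forms when mixed with an excess of polycation. Such mixtures often condense into particles with a positive surface, which is how cationic peptides are used to carry DNA into cells. Here the particles would be packed with your construct, and the cells are at a temperature that permits endocytosis. Uptake could actually go up with heparin, although findings on this vary from lab to lab. Washing and trypsin would leave that internalized material untouched, the cells could look healthy, and your rule would label a dependent construct independent.

Constructs may differ in how readily they cluster, so this dose might inhibit some and boost others for reasons unrelated to their normal entry route. A clear excess of heparin should instead favor small, negatively charged complexes and give the competition you intend.

I would not write it up with 10 µg/mL. First run a dose series from zero through 3, 10, 30 and 100 to 250 µg/mL on a few constructs, including a known dependent one, to locate any switch from enhancement to inhibition. Then fix the class dose on the inhibition plateau, probably at 100 to 250 µg/mL, which supplies at least one chain per protein.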